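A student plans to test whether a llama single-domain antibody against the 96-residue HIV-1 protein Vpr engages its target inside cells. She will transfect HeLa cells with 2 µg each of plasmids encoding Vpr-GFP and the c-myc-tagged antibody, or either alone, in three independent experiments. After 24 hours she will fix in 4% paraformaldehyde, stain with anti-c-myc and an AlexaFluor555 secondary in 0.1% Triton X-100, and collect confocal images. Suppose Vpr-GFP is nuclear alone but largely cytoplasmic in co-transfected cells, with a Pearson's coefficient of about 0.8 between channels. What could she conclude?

Following Vpr-GFP from translation onward, the first place it could go astray is through its tag, which at roughly 27 kDa outweighs Vpr's 11 kDa. But the same fusion is nuclear when expressed alone, so the tag cannot by itself explain a shift that appears only with the antibody. The antibody would have to bind GFP, which is unlikely for one selected against Vpr and easily checked with unfused GFP. Cleavage would release GFP that spreads through both compartments, which would hardly empty the nucleus.

The antibody, at roughly 15 kDa, can pass through nuclear pores and meet Vpr on either side. Paraformaldehyde should retain both proteins, and Triton lets the stain reach the nucleus. Any myc epitope left unstained would not affect the GFP shift, which is read directly.

At the last step, Pearson's coefficient could be inflated because two unrelated cytoplasmic proteins share a bright cell body and a dark nucleus. That could contribute a good part of the 0.8, so the coefficient is supporting evidence. It cannot explain why Vpr moved, and her single transfections will reveal any bleed-through.

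She could reasonably conclude that the antibody engages Vpr-GFP inside cells and redistributes it to the cytoplasm, most likely by retaining it there or hindering its import. An irrelevant myc-tagged single-domain antibody would confirm specificity and match the DNA load. The images would not establish binding affinity or show that Vpr's other functions are blocked.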